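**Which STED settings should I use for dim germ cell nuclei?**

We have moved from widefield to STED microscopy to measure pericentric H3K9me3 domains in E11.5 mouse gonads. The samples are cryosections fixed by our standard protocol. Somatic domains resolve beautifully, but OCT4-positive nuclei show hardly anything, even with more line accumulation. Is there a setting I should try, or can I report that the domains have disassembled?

Reporting disassembly would probably mistake a preparation artefact for biology. Routine fixation can selectively wipe out H3K9me3 staining in these germ cells, so beautiful somatic domains prove nothing about them, and no microscope can resolve antibody that is not there.

Fix more instead of relying on antigen retrieval. Give washed sections 30 minutes at 37 °C in 4% paraformaldehyde before blocking, and compare with a briefly fixed slide at identical settings. Then check nuclear spreads from fresh gonads. Expect somewhat weaker, less clustered domains, and claim loss only if both preparations show it.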